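Why can a result repeat perfectly and still be wrong? When a plant carries duplicated first exons, a primer can favour the rarer of two transcripts, probably because their leader sequences differ. That form then dominates the clones every time, and it takes another primer to reveal the disagreement.

Cloning an evenly mixed pool of synthetic DNA can likewise leave many designs rare or missing, although here the cause is unknown. Further colony picking mostly finds the same winners. In both cases, extra effort merely samples an already skewed pool.

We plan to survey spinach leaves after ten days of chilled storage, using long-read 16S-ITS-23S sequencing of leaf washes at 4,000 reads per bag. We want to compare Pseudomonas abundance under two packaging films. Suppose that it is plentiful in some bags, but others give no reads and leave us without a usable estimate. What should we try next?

Here too, a mixture is processed before it is counted, and members that fare badly will read low in every recount. Bacterial genera stand in for the transcripts or designs, and reads for the colonies. A film could wrongly appear to suppress Pseudomonas, while every other genus gains share.

This method can miss a genus forming a tenth or more of the community even when it detects that genus in other samples. Deeper sequencing and positive bags therefore give no ceiling for negative ones. Evidence across labs is inconsistent and the faulty step is unidentified, so check both software and bench work.

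1. Classify reads before length filtering and denoising, and inspect unassigned variants. Finding nothing does not exclude failed amplification.
2. Run a mock community with leaf strains through the whole workflow. Success validates only those strains.
3. Test the same DNA by short-read 16S, with known positives and extraction blanks.
4. Treat signals clearly above the blanks as evidence of false zeros. Otherwise, take the ceiling from the short-read assay's validated limit.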